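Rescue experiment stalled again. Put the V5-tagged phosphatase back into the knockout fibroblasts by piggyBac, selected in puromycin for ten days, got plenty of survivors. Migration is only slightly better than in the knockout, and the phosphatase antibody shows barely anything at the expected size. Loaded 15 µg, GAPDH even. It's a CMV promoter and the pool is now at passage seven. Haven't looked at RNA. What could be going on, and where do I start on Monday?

My best bet is CMV silencing, leaving too little phosphatase to rescue. Puromycin survival doesn't guarantee expression, especially if resistance has its own promoter.

On Monday I'd stain for V5, with knockout cells as background, and collect RNA for RT-qPCR, including DNase and a no-RT control. I'd also transiently transfect the plasmid into 293T cells, then blot at 48 hours for V5 and the phosphatase, alongside 40 µg each of pool and wild-type lysate.

1. Low RNA and patchy or absent staining would fit silencing. I'd move to EF1α or CAG and link puromycin resistance through an IRES or 2A, so that selection maintains expression.
2. The phosphatase could slow growth, letting low expressers take over. This looks similar, but if V5-positive fibroblasts look sick after fresh transfection, I'd use a doxycycline-inducible version.
3. Plenty of RNA but little protein by V5, even in 293T cells, would suggest a faulty construct or unstable fusion. I'd sequence the plasmid, check the Kozak context and frame, and move the tag if four hours of 10 µM MG132 restores the band.
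4. A strong V5 band that the phosphatase antibody barely sees would suggest the tag has spoiled its epitope, so check whether it was raised against the tagged end. If so, compare with wild type using an antibody to another region. That alone wouldn't explain the poor rescue, so if levels are normal, I'd try an untagged version.

Meanwhile, I'd thaw the earliest vial available. If some cells stain well, cloning them is my fallback. Migration assays can wait until expression is near wild type, with a catalytically dead control made alongside any rebuild.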